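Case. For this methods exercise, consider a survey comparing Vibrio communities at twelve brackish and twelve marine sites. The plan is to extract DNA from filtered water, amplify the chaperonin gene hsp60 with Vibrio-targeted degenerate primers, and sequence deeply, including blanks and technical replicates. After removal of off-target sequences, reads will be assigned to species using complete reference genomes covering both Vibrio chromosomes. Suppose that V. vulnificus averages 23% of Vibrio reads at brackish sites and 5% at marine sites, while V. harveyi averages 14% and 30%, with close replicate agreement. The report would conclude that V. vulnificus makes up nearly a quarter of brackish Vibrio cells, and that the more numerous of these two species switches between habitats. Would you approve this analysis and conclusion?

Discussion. Turning these reads into cell proportions requires each species to yield about the same number of reads per cell, so I would test that first. Contamination and off-target amplification are addressed by the blanks and filtering. Sampling noise in the sequencing is unlikely to matter given the depth and replicate agreement. A consistent difference between species, however, would repeat perfectly in every replicate.

Degenerate primers could produce such a difference, and so could the gene itself. Although hsp60 is often treated as single-copy, I know that a number of Vibrio species carry a second version on the smaller chromosome, and I believe V. vulnificus is among them. I cannot tell from your description which copies these primers amplify in each species. References covering both chromosomes would assign reads from either copy to the correct species, but would still let one cell be counted twice.

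Could that be enough to matter? Suppose V. vulnificus contributes two amplifiable copies and the others contribute one. Its 23 reads per hundred become 11.5 cell equivalents out of 88.5, or 13%, while V. harveyi becomes about 16%. At marine sites, the corresponding figures are roughly 3% and 31%. In that illustration, the quarter disappears and V. harveyi leads in both habitats.

One might hope that the bias cancels because the same method is used everywhere. It does cancel when asking how much the ratio between the species changes across habitats, provided it stays constant. It does not cancel when asking which is more numerous within a habitat. An advantage of only about 1.6-fold erases the brackish lead, so this is a real risk, though it does not show that the switch is false.

I would therefore withhold approval of both cell claims. Reanalyse the existing reads using only the chromosome I copy shared across species, and calibrate recovery with a mock community of known cell proportions. Until then, the report can say with reasonable confidence that V. vulnificus is better represented relative to V. harveyi at brackish sites.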